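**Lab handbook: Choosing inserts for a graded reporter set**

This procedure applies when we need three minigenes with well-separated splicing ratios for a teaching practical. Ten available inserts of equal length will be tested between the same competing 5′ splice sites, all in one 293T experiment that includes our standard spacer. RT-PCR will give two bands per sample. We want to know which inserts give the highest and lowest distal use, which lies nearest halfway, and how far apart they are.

The standard spacer is the only control required. A single control becomes a problem when it is used to declare inserts active or inactive, because supposedly neutral sequences disagree in 293T cells and some suppress the proximal site. Those calls normally require a panel of screened controls. This job asks only for the order of inserts and the distances between them within one experiment, so any offset in the spacer cancels.

1. Confirm each plasmid by sequencing. The backbone and insertion point must be identical so that differences can be assigned to the inserts.
2. Transfect all ten constructs and the spacer in triplicate, using one batch of cells. Shared conditions keep day-to-day variation out of the comparison.
3. Harvest together and use the same RT-PCR conditions throughout. Avoid saturated bands, which distort the product ratio.
4. Calculate distal / (distal + proximal) for each well, correcting for product length if the stain requires it. Using a fraction allows comparison between wells with different overall expression.
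5. Average the replicates and subtract the spacer's mean. Every insert loses the same amount, so the order is preserved even if the spacer affects splicing.
6. Calculate the gaps between inserts. For inserts A and B and spacer S, (A − S) − (B − S) = A − B. Estimate the uncertainty of each gap from the replicates of A and B, since the spacer contributes nothing to it.
7. Sort the inserts and display their individual replicates. Treat neighbors that cannot be distinguished as tied, because a tiny gap may reverse on repetition.
8. Label the constructs by high, middle or low distal use. These descriptions state what was measured and make no assumption about where neutrality lies.

Select the highest insert, the lowest and the one nearest their midpoint, and prepare those three plasmids for the practical.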